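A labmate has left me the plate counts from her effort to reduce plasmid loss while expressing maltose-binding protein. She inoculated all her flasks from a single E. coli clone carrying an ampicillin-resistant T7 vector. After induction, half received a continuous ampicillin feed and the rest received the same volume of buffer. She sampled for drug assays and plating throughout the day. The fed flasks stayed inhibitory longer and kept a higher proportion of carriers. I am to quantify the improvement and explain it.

The usual approach is to line up retention with drug persistence and credit longer selection. Its flaw appears when the drug was preserved by weakening β-lactamase expression. That also reduces the burden of making the marker, so the gain may persist with no antibiotic at all, and both constructs must be tested without it.

Does that apply to these flasks? They all came from one clone, with one version of the marker. My labmate extended exposure with a pump and matched the added volume. There is no cheaper construct here, and the buffer flasks already provide the comparison I need. I can use the ordinary analysis.

First, I will confirm from her records that the selective agar kills the empty host and allows carriers to plate fully.

Second, I will correct the counts for dilution and calculate retention for every flask and time as selective colonies divided by plain-agar colonies.

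Third, I will check that the groups had similar retention at induction, before their treatments diverged.

Fourth, I will subtract mean retention in the buffer flasks from that in the fed flasks at each later time. I will estimate uncertainty across flasks, since several plates from one flask are not independent cultures. I will show the whole time course so that one late sample does not decide the story.

Fifth, I will use the drug assays to mark how long each culture stayed above the host's minimum inhibitory concentration. I expect the retention curves to separate after the buffer flasks fall below it.

Finally, I will report that replenishing ampicillin improved retention by suppressing plasmid-free cells for longer, and give the size of the gain at harvest. That claim covers this feed and the period sampled. If she also wants to know whether the flasks made more protein, we will need to measure yield.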